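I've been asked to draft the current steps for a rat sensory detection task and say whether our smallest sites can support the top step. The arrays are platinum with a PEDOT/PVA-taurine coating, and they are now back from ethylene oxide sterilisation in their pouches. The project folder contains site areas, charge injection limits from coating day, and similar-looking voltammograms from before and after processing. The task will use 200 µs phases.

Every step depends on the injection limit, and drying and sterilisation have probably lowered it, whatever the voltammograms suggest. Evidence is too sparse for a standard discount, so I'll fully rehydrate sterilised spares and measure it in buffered saline.

Using balanced biphasic pulses with 200 µs phases, I'll increase current until the end-of-cathodic voltage minus access voltage reaches −0.6 V against Ag/AgCl. That current becomes my provisional ceiling for that site size. The top step must fit beneath it, and I'll confirm polarisation in tissue before training starts.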